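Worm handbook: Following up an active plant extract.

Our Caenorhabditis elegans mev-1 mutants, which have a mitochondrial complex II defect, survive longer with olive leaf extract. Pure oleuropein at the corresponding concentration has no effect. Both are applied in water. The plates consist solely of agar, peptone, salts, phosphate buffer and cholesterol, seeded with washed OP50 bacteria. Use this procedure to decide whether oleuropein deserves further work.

In flies with damaged mitochondria, the preservative nipagin can hide a pure compound's benefit while its natural source still rescues. Where it is present, one first tests mutants and healthy animals with and without it. These worm plates contain neither nipagin nor a comparable preservative, so follow the ordinary sequence.

1. Confirm the identity and purity of the oleuropein, because degraded stock can appear inactive.
2. Test several concentrations beside water and extract controls, because the effective dose may differ outside the mixture.
3. Treat wild-type worms identically, because shortened survival would reveal harm that could offset a benefit.
4. Subtract water-control survival from treated survival on a day chosen in advance. Estimate uncertainty across independent plates, because worms on one plate share their conditions.
5. Measure the compound or its metabolites in washed worms, because poor uptake can resemble inactivity.
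6. Test extract fractions alone and with oleuropein, because rescue may require another constituent.

If verified oleuropein enters the worms but helps neither alone nor in combination, move on to other candidates.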